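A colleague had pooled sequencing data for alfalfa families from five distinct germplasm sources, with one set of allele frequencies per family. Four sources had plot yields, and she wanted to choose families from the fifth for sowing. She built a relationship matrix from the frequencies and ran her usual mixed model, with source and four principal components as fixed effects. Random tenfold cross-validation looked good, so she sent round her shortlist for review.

The shortlist needs refitting, because her validation kept every scored source in training. Models that tie there can rank families very differently within a new source. A fixed source effect usually costs accuracy, probably by discarding between-source information about allele effects. Fixed components are often harmless, but their unshrunk slopes can extrapolate badly, and the occasional loss is severe.

She should adjust yields for field design while preserving source differences, then fit genomic BLUP as y = μ + u + e, with Var(u) = Gσ². The relationship matrix G should cover all five sources, and the intercept should be the only fixed effect. Predicted u gives the ranking.

To compare models, she should omit each phenotyped source entirely and correlate predictions with yields within it. She should examine the worst loss alongside the mean, restoring covariates only for consistent gains. Results differ among laboratories, so this check matters. Finally, if the fifth source has few links to training once the leading components are subtracted from G, the shortlist deserves extra caution.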